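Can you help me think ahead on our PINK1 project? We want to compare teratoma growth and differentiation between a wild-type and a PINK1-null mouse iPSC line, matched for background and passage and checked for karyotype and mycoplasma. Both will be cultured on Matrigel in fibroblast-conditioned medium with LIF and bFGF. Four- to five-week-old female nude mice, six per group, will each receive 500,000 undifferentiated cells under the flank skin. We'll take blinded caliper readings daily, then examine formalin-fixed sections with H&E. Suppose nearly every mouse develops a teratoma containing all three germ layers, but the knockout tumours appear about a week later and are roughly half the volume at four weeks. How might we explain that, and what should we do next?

Let's put rough numbers on this. Our 500,000 cells occupy about 1 mm³, so a 1,000 mm³ tumour would need around ten doublings, averaging three days each. At that pace, a week's delay corresponds to about fivefold fewer surviving founders. If growth later slows to weekly doubling as blood supply becomes limiting and cells differentiate, the same delay leaves half the volume. Our two observations could therefore reflect one early setback. Alternatively, modestly slower growth throughout could contribute to both.

Could we be near a dose threshold, below which cells simply differentiate without forming tumours? Mouse pluripotent cells can form teratomas from far smaller inocula, both groups receive the same number, and nearly every mouse develops one. Dose is therefore an unlikely explanation, and a routine counting error of 10–20% would shift onset by less than a day.

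Clonal variation is a more serious competitor. Matched iPSC lines can differ twofold in teratoma size, and our six mice per group still test only one line per genotype.

We would conclude that both lines form all three germ layers, while this knockout line establishes or expands more slowly, plausibly because impaired mitochondrial quality control reduces survival or proliferation. Next we should restore PINK1 in that line and compare about three independent lines per genotype. We can also align our existing growth curves by onset and stain early grafts for cleaved caspase-3 and Ki-67. Overlapping curves with more early death would favour poor engraftment, while shallower curves with less Ki-67 would favour slower proliferation.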